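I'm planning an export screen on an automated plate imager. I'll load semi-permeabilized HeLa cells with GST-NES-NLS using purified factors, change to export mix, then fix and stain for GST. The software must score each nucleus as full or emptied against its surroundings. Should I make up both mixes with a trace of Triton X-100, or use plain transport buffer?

The usual choice is plain buffer, to protect the envelope, but that leaves cytoplasmic background which can obscure an emptying nucleus on any imager. Triton at 0.01% lowers that background without necessarily removing it. Dose is what matters: 0.25% lets antibodies into nuclei, whereas at 0.01% they stay out and cargo still accumulates. I'll reserve wells to confirm that the cytoplasm dims, nuclear loading holds, and nuclei exclude both anti-PARP and a cargo-sized dextran after the two incubations. I'm putting 0.01% Triton in the import mix and the export mix.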